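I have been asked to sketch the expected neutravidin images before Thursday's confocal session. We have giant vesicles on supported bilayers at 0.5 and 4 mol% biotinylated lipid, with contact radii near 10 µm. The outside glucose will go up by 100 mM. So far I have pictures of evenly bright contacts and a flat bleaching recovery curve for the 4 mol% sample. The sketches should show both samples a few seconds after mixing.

My first impulse is to leave the dense patch uniformly bright, with bonds snapping where they stand. But that flat curve only tells me about thermal motion. A blister stretches bonds and sets up a far steeper chemical potential gradient toward close contact. Even the dense layer should yield, perhaps like a jammed colloid, though its yield stress is unmeasured. Both sketches need dark holes.

Will blisters open at all? I need the pressure jump ΔΠ above about c√(k·kBT), with c the bond density, k the stiffness and kBT the thermal energy. For this linker, 100 mM should do it, whereas at 25 mM I would draw almost none.

I will make the holes nearly black, with no prominent rims, and enlarge each patch by roughly their area. With bonds conserved, the remaining brightness scales as initial area over remaining adhered area, so I will keep about the same shade.

Where do they go? Fractional penetration from the edge scales as √(D/(RKΔΠ)), for gap solute diffusivity D, patch radius R and membrane water permeability K. Size, spacing and distance from the edge scale as √(αz/K), for Darcy mobility α and gap height z. Crowding lowers D and α. My 4 mol% sketch therefore gets a fringe of small, close holes around an intact centre, and my 0.5 mol% sketch gets larger ones reaching further in. Experimental support for these scalings is only qualitative, so I won't promise diameters.

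On Thursday I will record lipid and linker separately from the first seconds, match holes to domes, and integrate background-subtracted linker signal over the adhered area. A constant sum supports displacement, and a drop beyond photobleaching suggests breakage. The evidence for conservation is modest, so I want my own check. I will label the sketches as early, since budding and breakage may follow within minutes.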